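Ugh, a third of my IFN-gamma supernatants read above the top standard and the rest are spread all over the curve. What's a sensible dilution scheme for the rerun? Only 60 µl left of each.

Rerun only the over-range third, at 1:10 and 1:100 in duplicate. The others are fine as they stand if they fall within the reliable part of the curve and their replicates agree.

Assuming an ELISA with 100 µl per well, add 25 µl of supernatant to 225 µl of diluent for the 1:10. Mix, then transfer 25 µl of that into another 225 µl for the 1:100. This covers duplicates of both and leaves 35 µl in reserve. For 50 µl wells, use 15 µl into 135 µl at each step. If the samples were already diluted on the first run, apply these factors on top of that dilution.

Use the same diluent for samples and fresh standards, and change tips between steps. Thaw once, mix and spin briefly before pipetting. Include two or three samples that were in range to check agreement between plates, choosing high ones that will still read at 1:10. Add any that sat on the flat top of the curve too.

Report whichever dilution lands nearest the middle of the curve, multiplied by its dilution factor. If both are in range, the corrected values should agree within about 20%. Keep the leftover 1:100 cold, so anything still too high can go to 1:1,000 the next day without touching your reserve.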